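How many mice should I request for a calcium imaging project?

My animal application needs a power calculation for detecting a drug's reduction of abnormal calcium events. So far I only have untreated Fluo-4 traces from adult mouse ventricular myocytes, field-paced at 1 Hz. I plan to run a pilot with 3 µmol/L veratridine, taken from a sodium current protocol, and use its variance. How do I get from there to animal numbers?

Your cells are intact and paced, but your dose comes from voltage clamp. Without a pipette controlling voltage and sodium, a small late current can load the cell with sodium, and hence calcium, beat after beat. At 3 µmol/L, your variance would probably describe dying cells.

Expect roughly 20 nmol/L to give extra transients within minutes. The evidence for that exact dose is slim, so check it on your rig. Back off if cells head toward hypercontracture, and edge upward if the rhythm stays normal. You want sustained events and survival to the end.

At that dose, record baseline, veratridine, veratridine plus drug, and veratridine again in each cell. Allow over two minutes per solution, then count peaks between logged stimuli in an unbroken recording of the final 50 seconds. Check that events rebound.

Average the within-cell reductions for each mouse and take their standard deviation across mice, s. For 80% power at a two-sided 5% level, you need approximately 7.85 × (s/d)² + 2 mice, where d is the smallest worthwhile reduction in count. Plan for partial rescue and some failed isolations.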